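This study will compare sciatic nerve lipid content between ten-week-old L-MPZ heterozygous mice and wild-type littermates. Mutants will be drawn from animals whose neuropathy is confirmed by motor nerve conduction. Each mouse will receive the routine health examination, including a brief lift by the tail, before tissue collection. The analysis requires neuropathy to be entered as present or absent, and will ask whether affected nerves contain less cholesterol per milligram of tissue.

Neuropathy status will be taken from the conduction records. We considered whether the routine tail lift should be extended, because heterozygotes of this line tend to close their hindlimbs only after several minutes and would probably appear normal in a short examination. Six minutes of filming with early and late angle measurements would be appropriate if posture were an outcome, or if we were relying on it to reveal a suspected mild defect.

In this design, neuropathy is established before a mutant enters the study, and only its presence is used. Prolonged suspension could not change any assignment and would impose extra stress and handling time.

The brief lift will be logged as part of the health examination. Spread hindlimbs in a mutant will not lead to exclusion or reclassification. Cholesterol will be assayed in coded samples, with the mouse as the unit of analysis, and we will report the group difference and its 95% confidence interval, accounting for litter and sex. Animals will proceed from the standard examination directly to tissue collection.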